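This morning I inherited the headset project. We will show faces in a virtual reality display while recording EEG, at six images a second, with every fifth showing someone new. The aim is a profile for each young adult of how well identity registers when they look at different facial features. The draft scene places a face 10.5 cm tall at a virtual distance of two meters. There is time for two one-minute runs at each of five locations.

What matters most is visual angle, and this face subtends just 3°. Having all the features near the fovea sounds helpful, but the identity response drops steeply, perhaps because fine detail is hard to catch in a glance. I should expect barely one volunteer in seven to be significant at all locations, with no assurance that location stops mattering.

1. I will enlarge the face to at least 6.7°, about 23.5 cm at this distance. Detection gains little beyond that, and amplitude levels off around 6.7–8.5°.

2. I will estimate the share of complete profiles conservatively as p^k, for detection rate p and k conditions. Assuming p is about 0.85, five locations give roughly 45%.

3. I will test both eyes, the nose, the mouth and a point just below the nasion. If forced to choose, I will keep the last, accepting around 15% misses. Its superiority is uncertain.

4. I will pick harmonics of the 1.2 Hz identity change from the group spectrum, leaving out multiples of 6 Hz. For each person and location, I will sum segments centered on those harmonics and pool occipitotemporal channels.

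5. I will compute z = (target amplitude − noise mean)/noise SD, using about 20 surrounding bins without the adjacent and two most extreme ones. Detection requires z > 1.64.

6. Only if most people pass everywhere will I seek preferences, meaning baseline-corrected amplitudes more than 2.5 scaled median absolute deviations above that person's median.

7. I will repeat recordings to confirm preferences, and try other locations before labeling anyone a weak discriminator.

The 6 Hz response will confirm visual synchronization, but it cannot vouch for size, because even tiny faces produce it. My expectations also rest on limited evidence, so I will pilot the headset and lengthen recordings if detection falls short.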